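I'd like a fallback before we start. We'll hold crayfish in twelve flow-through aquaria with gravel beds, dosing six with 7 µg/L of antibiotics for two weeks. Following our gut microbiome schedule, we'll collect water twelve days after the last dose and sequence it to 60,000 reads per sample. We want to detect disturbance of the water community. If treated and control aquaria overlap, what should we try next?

Most people would sequence deeper, but 60,000 reads is ample for a broad community shift.

I'd look at the single delayed collection, timed for a different material. A response that is constantly being cleared can be large and still leave nothing for a late sample. Borrowed schedules also fail with dog stem cell cultures, whose blood progenitors appear and vanish before the day when human ones are harvested. The cause there is unknown, so the resemblance is only a reason to check.

Gut bacteria have a host to stay in, whereas yours face twelve days of flushing. An overlap could thus lead you to dismiss a real disturbance, and adding more aquaria might not rescue it.

In carp tanks, water can look like controls within a week of washout while skin remains altered, probably because exchange removes drugs and suspended cells. Low doses can also need two weeks to produce a clear shift. Crayfish may differ, particularly if the gravel retains drug, so prepare the check now. Freeze filters from every aquarium before dosing, on exposure days 7 and 14, and on washout day 4. Sequence exposure day 14 first. If fading is the explanation, treated water should diverge there and converge later. Label each date by its divergence from controls collected that same day, whatever the animals' own microbiomes show.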